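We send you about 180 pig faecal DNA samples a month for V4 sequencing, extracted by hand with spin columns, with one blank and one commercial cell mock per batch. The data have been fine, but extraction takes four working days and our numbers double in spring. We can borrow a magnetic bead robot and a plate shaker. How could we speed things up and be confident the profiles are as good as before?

I'd move to 96-well bead-beating followed by magnetic bead purification on the robot, which should handle 360 samples in two to three days. The main risk is lysis, because an ordinary plate shaker can under-recover tough Gram-positives.

1. Choose a faecal kit with inhibitor removal and a script for that robot. Use its recommended input, typically 50 to 200 mg.
2. Test the shaker with your cell mock and three samples at 10, 20 and 40 minutes, taking the shortest time that matches your column profiles. If Gram-positives stay low, keep your current lysis and automate only the purification.
3. Extract 24 varied, homogenised samples by both methods, eight in duplicate, with mocks and blanks. Send them for one sequencing run.
4. Set pass criteria beforehand. Bray-Curtis distances between methods should be close to those between column duplicates, with no consistent shift in diversity or major genera. Check inhibition by qPCR of neat and tenfold diluted DNA.
5. Run a checkerboard of faeces and blanks to test for leakage. If it fails, try heat seals or lysis in capped tubes.
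6. Once you switch, include one mock, one pooled faecal reference and two interior blanks per plate.

Finish ongoing studies on columns where possible, so method isn't confounded with treatment. Weighing will become your bottleneck, so aliquot samples into racked bead tubes as they arrive.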